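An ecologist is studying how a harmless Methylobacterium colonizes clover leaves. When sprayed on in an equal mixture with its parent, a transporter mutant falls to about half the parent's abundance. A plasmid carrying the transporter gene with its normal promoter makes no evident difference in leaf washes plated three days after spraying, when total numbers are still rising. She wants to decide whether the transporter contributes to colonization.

Calling this failed complementation would treat "not rescued yet" as "never rescued." The distinction follows from how the counts arise.

Each strain's abundance equals its starting number multiplied by its net increase. Dividing the recovered test/parent ratio by the sprayed ratio cancels the starting numbers and gives the competitive index. Its natural logarithm equals the sum, over successive intervals, of the difference in net growth rates multiplied by interval length. Early negative terms can therefore be offset later, and a day 3 wash contains none of those later terms.

Such delayed plasmid rescue can occur with Pseudomonas effectors in bean. That evidence is narrow, so clover requires its own schedule.

She should chart the parent's growth, then sample during expansion, as numbers flatten and well into the plateau, choosing the final sample as decisive in advance. Each date needs separate mutant and complemented competitions, with three or more replicates in each of three experiments, plus empty-vector and plasmid retention checks.

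Using log indices and confidence intervals, she asks whether the complemented strain exceeds the mutant and whether it reaches the parent. Late recovery counts only if the mutant still lags, so a transient defect must be tested before it fades.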